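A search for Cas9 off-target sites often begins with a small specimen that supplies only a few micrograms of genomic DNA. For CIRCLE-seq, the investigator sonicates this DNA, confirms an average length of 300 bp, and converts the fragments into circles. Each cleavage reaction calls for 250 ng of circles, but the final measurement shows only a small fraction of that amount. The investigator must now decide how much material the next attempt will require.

Scaling up the tissue in proportion to the shortfall assumes that recovery is fixed, yet it can depend heavily on how DNA is broken. Sonication nominally returns about 1% of input as circles, sometimes far less, while enzymatic fragmentation may return several percent. Before sampling again, digest 3.5–4 µg of EDTA-free DNA to 300 bp with a fragmentation enzyme and circularize it as before. Divide circle mass by input mass to obtain recovery, and budget 250 ng divided by that fraction per reaction. Evidence for the gain is limited, so let this pilot decide.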